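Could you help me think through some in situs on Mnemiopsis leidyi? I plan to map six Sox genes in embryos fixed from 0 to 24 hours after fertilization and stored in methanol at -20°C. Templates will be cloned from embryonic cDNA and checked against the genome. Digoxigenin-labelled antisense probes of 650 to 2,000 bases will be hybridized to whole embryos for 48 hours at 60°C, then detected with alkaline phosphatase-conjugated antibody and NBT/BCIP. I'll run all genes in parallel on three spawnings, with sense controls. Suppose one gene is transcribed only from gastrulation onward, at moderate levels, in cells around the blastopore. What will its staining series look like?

I start from what whole-mount hybridization needs. It was worked out on fly and vertebrate embryos, and it relies on tissue that survives fixation and long, hot washes, lets probe and antibody in, and makes little colour of its own. Mnemiopsis adults are watery and very hard to fix, but the embryos are small, compact and transparent, with a thin cellular layer around large yolky cells. Provided the egg envelope is removed and fixation is adequate, cells around the blastopore are readily accessible. The older cydippids are more delicate, which would cost some morphology without erasing the pattern.

Could a failed probe or hybridization make this gene look silent? Sense controls would not reveal that. However, the templates are sequence-checked, the probe lengths are ordinary, and 48 hours at 60°C in standard formamide buffer is ample for a moderately abundant transcript. A failure confined to early stages would also have to recur across three spawnings. Later embryos staining with the same probe will show that it works, and any Sox gene that stains cleavage stages will show that those embryos are permeable. I see little reason to expect a false blank.

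I also wonder about endogenous phosphatase or trapped reagent in the pharynx and comb plates. Two days in hot formamide should destroy most enzyme activity, and what remains would appear in the sense controls. It is unlikely to imitate a sharp, probe-specific domain.

So I expect the series to follow the transcription. Zygotes and cleavage stages should be unstained, given no maternal deposit. Purple signal should appear at gastrulation, roughly four to five hours after fertilization depending on temperature, as a ring or patches around the blastopore. Because that site becomes the mouth, continued expression should lie at the oral end, possibly extending into the invaginating pharynx, through 24 hours. Sense controls should stay essentially clear.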